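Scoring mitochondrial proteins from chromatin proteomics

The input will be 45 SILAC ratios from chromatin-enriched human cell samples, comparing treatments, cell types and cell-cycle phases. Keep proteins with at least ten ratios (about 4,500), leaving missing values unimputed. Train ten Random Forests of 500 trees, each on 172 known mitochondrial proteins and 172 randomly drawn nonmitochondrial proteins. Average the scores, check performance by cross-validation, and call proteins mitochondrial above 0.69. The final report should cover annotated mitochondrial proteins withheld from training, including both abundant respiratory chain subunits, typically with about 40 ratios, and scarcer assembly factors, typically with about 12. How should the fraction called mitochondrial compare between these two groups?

The forest recognises mitochondrial proteins by how their ratios move together across experiments, so the amount of that pattern available for each protein matters. A respiratory chain subunit with 40 ratios shows nearly all of it, whereas an assembly factor with 12 lacks almost three quarters. Passing the ten-ratio filter does not make these equally classifiable.

Most splits encountered by that assembly factor will ask about a value it does not have. If your implementation sends it down both branches with weights, its score is pulled towards the training prior, which is 0.5 with balanced classes. That works directly against a cut-off of 0.69. As a rough illustration, a protein scoring 0.9 with full data would fall to 0.66 if it kept 40% of its margin above 0.5. Correlation among experiments will rescue some proteins, especially with surrogate splits, but 12 ratios may omit the most discriminating comparisons. If the software instead learns a direction for missing values, it may treat sparse detection as nonmitochondrial where the positive training set is dominated by abundant proteins. Averaging ten forests cannot restore the absent information.

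Scarce proteins also tend to have ratios based on fewer peptides, which adds noise. That is probably secondary to missingness, but it acts in the same direction. Overall cross-validation can still look excellent because well-measured proteins carry it.

I would expect most respiratory chain subunits to be called mitochondrial and a substantially smaller fraction of assembly factors, with many of the latter receiving intermediate scores. The exact gap needs measuring. Mask the withheld subunits using the assembly factors' actual missing-value patterns and rescore them to see how much coverage alone explains. Report recall by number of ratios, and treat sparse proteins below 0.69 as unresolved, since their scores are weak evidence of nonmitochondrial behaviour.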